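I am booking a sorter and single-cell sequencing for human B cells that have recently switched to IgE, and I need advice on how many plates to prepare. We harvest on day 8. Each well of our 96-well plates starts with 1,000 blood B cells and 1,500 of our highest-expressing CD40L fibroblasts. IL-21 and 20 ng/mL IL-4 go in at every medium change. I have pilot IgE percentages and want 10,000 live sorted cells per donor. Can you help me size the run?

Size it from live IgE-positive cells per well, after revisiting the recipe. Percentages conceal cell loss, and in IL-21 cultures, IL-4 combined with intense CD40L expression can give the poorest first-week survival.

Switching requires IL-4, so try about 4,000 low-expressing feeders per well. Supply IL-4 once, at plating, and maintain only IL-21, at 10 ng/mL, thereafter.

Before booking, cross low and high expressers at 1,500 and 4,000 per well with 0, 0.1 and 1 ng/mL IL-4. Include your current recipe, and randomise replicates from several donors. The IL-4-free wells show what switching costs you. On day 8, measure viability, absolute live B-cell count N and IgE-positive fraction p. Choose the condition with the greatest N × p and acceptable viability.

After confirming it in fresh donors, prepare 10,000/(N × p × s) wells, where s is your fractional recovery through staining and sorting.

The feeder ranking rests on limited evidence, which is why your own lines need comparing. Recheck it if the booking slips, since high expressers can catch up in IgE secretion during the second week.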